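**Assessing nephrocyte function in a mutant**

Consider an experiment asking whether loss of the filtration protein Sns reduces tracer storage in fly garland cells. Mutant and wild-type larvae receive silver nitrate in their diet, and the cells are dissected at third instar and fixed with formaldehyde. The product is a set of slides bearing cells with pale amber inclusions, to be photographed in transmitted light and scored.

The customary approach is to protect the slides from light and photograph them as they are. Unfortunately, unexposed inclusions can be so faint that healthy cells resemble defective ones. Ultraviolet light turns them permanently brown and should be applied deliberately, in equal amounts, to every specimen.

Warm up the mercury lamp and find a cluster in brightfield, since searching by fluorescence delivers an uncontrolled dose. With the 40x objective in place, illuminate through the DAPI cube for a timed 10 seconds. Return to brightfield, capture several focal planes and merge them, using camera settings chosen on developed wild-type cells. Repeat for every cluster, however empty it looks, without changing the UV illumination or overlapping exposed fields.

Ten seconds is a starting value for a 100 W lamp. The gain in contrast has not been quantified, so confirm on a spare that further exposure adds no darkening. Cells from larvae given no silver should remain free of brown granules. If mutants stay empty, a short fluorescent dextran pulse helps separate failed uptake from failed lysosomal delivery.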